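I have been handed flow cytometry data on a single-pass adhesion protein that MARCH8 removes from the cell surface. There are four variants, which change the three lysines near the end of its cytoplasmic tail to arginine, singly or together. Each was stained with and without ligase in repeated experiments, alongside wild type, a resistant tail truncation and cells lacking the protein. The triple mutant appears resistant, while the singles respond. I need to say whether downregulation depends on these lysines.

The usual approach is to read a resistant mutant as having lost something the ligase needs. Its flaw is that a substitution can also introduce something that interferes. This matters in a transmembrane helix, which may only need to be permissive. Even a conservative, reproducible change there can block a ligase that would accept a featureless helix. Before calling such a sequence required, I would replace the whole segment with polyvaline.

Where are these changes, though? They all lie near the end of the tail, and every variant retains the native helix and its flanks. Lysines are the usual ubiquitin acceptors, and arginine keeps their charge while removing the attachment site. A helix replacement would answer a question nobody is asking, so I will do the ordinary analysis.

First, I will gate all samples consistently and confirm that each variant reaches the surface about as well as wild type without ligase.

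Second, I will take the geometric mean staining with ligase (P), without ligase (M) and in cells lacking the protein (B). Susceptibility is 1 − (log P − log B)/(log M − log B), so zero means no downregulation and one means a fall to background.

Third, I will calculate this for each repeat and compare every variant with wild type and the truncation. Those controls show what a full response and resistance look like in these cells.

Finally, I will read the singles and the triple together. If the singles stay near wild type and the triple falls near the truncation, I will report that efficient downregulation depends on the tail lysines, with no individual lysine being essential. That fits their serving as alternative acceptors, although showing ubiquitin attachment would take a biochemical assay. The constructs in hand are enough for the question I was given.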